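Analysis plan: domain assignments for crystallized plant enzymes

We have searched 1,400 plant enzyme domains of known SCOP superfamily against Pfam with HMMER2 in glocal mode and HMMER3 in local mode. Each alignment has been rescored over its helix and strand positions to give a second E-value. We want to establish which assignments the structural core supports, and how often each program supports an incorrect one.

Calibrate a separate cutoff for each program, expecting HMMER3's to be roughly 100 to 1,000 times stricter. Although dropping loop penalties might seem to favor HMMER2's false hits, HMMER3's look more significant after rescoring, so a shared cutoff gives unequal error rates.

For each program, we will sort reported wrong-superfamily hits by rescored E-value and choose the cutoff admitting 1%. Provisional values are 1e-6 for HMMER2 and 1e-9 for HMMER3. Because these rest on limited evidence, we will verify error rates and sensitivity on held-out superfamilies, reporting counts alongside percentages.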